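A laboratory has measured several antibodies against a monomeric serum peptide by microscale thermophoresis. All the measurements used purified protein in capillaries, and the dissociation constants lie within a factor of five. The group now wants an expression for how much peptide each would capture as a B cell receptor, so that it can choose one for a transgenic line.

Choose from titration and dissociation on B cells matched for membrane receptor level. Balancing binding, kon × C × (1 − f), against release, koff × f, gives occupancy f = C/(C + koff/kon) at concentration C. Washing for time t multiplies this by exp(−koff × t). Both rates belong to the membrane receptor, so substituting the capillary KD assumes an equivalence that limited evidence suggests can fail, even reversing ranks. Therefore measure retained occupancy as background-subtracted signal over its saturating value, and fit koff from an unlabeled-peptide chase. Rank by occupancy at serum concentration, supported by retention.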